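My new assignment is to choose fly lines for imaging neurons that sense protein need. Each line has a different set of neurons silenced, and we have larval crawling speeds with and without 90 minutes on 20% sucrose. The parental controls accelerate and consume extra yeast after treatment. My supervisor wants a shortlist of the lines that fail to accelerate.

What would failing to accelerate actually mean? Sugar at this strength, about 0.58 M, leaves larvae thirsty enough to drink around twice as much, and water alone normally settles their crawling. I could spend months imaging neurons involved in water balance. The controls' appetite for yeast offers no protection, since one animal can have two needs driving different behaviors.

So the shortlist has to wait for a rescue. For controls and candidates, I will prepare fed larvae, larvae kept on sucrose, and larvae moved from sucrose to water for 15 minutes. Every batch gets the same quick rinse, because soaking would amount to treatment. I will score speed, drinking and yeast feeding in each.

If water removes the acceleration in controls, I will relabel the speed hits as possible thirst-response lines. For protein sensing, I will favor lines that lose the extra yeast feeding but move and eat normally when fed. That readout needs checking too: complete food containing 20% sucrose should leave yeast intake normal in controls.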